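Silence some engineered neurons with ivermectin, watch the mouse stay awake, and you might announce that those neurons promote sleep. But high doses keep mice awake even without the engineered channel, so the neurons may have done nothing.

Or inhibit the formation of amyloid clusters on fibrils, and watch their membrane-damaging activity vanish. Were they all made on fibrils? No, because the inhibitor can also neutralise clusters made from free protein. Both times, two actions get entered under one name.

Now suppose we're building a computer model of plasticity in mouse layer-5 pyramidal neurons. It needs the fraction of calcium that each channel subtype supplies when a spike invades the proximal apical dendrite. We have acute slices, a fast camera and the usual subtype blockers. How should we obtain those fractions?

Any difference we take will likewise contain everything the drug does. Our second action is on the spike, which drives all the other channels. ML218 plus NNC 55-0396 can shrink it, so our model would probably get too much T-type current. N-type block can widen it by withdrawing BK potassium channel activation, and calcium goes up. Unlike ivermectin's side effect, that one runs through the intended target, so a target-free control would miss it.

Published experience is mixed, so we check. Alongside calcium, image voltage at the same site, at 20 kHz, for each blocker. If the spike shrinks, leave that fraction unresolved. If it widens early, block BK with 1 μM iberiotoxin, add the blocker again, and use that further reduction only to constrain a simulation with BK switched off.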